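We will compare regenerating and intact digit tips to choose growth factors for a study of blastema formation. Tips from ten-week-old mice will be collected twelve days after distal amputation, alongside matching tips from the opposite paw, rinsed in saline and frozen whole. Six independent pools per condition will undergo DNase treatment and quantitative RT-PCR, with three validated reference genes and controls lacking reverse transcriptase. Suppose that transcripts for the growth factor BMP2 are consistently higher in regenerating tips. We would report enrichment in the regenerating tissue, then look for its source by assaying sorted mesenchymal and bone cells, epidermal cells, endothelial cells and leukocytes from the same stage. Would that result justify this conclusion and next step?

A regenerating tip at twelve days contains a blastema, wound epidermis and inflammatory cells, whereas an intact tip has proportionally more mature bone and nail. Higher Bmp2 in whole tissue could therefore reflect more expressing cells or more transcript per cell. That would matter for a claim that a particular cell type switches the gene on. The proposed claim is only enrichment in the tissue, which holds either way, and sorting is a sensible way to begin locating it. Freezing tips whole retains all the candidate sources, and the sorted panel covers the main compartments without assuming that the signal is mesenchymal.

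Could the measurement itself manufacture a difference? Mineralised tissue generally yields less RNA than soft blastema, but a lower overall yield reduces target and reference transcripts together, so it cancels in the ratio. Three validated references make a shifting denominator unlikely. Genomic DNA could inflate a weak signal, but DNase treatment removes it, and the reactions lacking reverse transcriptase would reveal any meaningful remainder.

I also wonder about using the opposite paw, since injury can have systemic effects and alter weight bearing. A circulating signal would reach both paws and would be more likely to narrow the difference than create it. Any extra loading falls on the intact side and is an implausible explanation for higher Bmp2 on the amputated side. Meanwhile, sampling the same animals matches age, sex and genetic background, and six independent pools provide real biological replication.

Finally, transcript abundance does not establish secretion of active BMP2 or a requirement for it in blastema formation. Here, though, the measurement serves to choose a candidate for further study, so neither needs to be true for the report to stand.

Yes, I am confident that a consistent increase would justify reporting Bmp2 transcript enrichment in regenerating tips at day twelve and then seeking its source in the sorted populations from that stage. Go ahead as planned.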